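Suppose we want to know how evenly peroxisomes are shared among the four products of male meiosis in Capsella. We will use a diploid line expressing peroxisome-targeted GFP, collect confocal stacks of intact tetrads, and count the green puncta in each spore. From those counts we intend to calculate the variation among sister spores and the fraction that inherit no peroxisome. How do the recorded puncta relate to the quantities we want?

Ordinarily each punctum is counted as an organelle, which assumes that only GFP makes puncta. Arabidopsis meiocytes, tetrad spores and young microspores typically have one native green dot, and Capsella might too.

Write the count as C = T − M + B, where T is the true number, M the number missed, and B the native dots. If B is one, an empty spore appears occupied, and every share looks more equal relative to the mean.

Without a transgene, C = B. Labs disagree in their findings, so measure B yourself by imaging nontransgenic and reporter Capsella identically, from tetrads to binucleate spores.

In Arabidopsis, B falls to zero at the mid-uninucleate stage, permitting late uninucleate centromere counts with WOX2-driven CENH3-GFP. Those still run low, I suspect through overlap or incomplete loading, so removing B need not remove M. Waiting would also separate the sisters we want to compare.

We will therefore count tetrads if their nontransgenic counterparts are dot-free. Otherwise, we will change the imaging settings or the tag's color and recheck before measuring partitioning.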